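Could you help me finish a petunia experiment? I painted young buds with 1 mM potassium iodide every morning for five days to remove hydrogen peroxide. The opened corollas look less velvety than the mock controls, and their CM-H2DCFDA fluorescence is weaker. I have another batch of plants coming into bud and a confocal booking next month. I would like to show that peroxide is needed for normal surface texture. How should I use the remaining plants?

Above all, stain the next batch for superoxide as well as peroxide. In mature Arabidopsis petals, repeated potassium iodide (KI) lowers the peroxide signal while raising the superoxide signal. Your present dye cannot reveal that shift. Findings vary between labs, and petunia may differ, so test the direction with your own schedule.

Set up mock, KI and 5 mM n-propyl gallate groups. The last scavenges superoxide and should dim that signal. Split equally mature corollas from each group between two dyes in 50 mM phosphate buffer, pH 7.4.

- For superoxide, use 40 µM dihydroethidium (DHE) for 30 minutes. Excite at 514 nm and collect 520–600 nm.
- For peroxide, use 10 µM CM-H2DCFDA for 30 minutes and wash three times. Excite at 488 nm and collect 500–570 nm.

Choose the DHE gain on KI tissue, which may be brightest, and the peroxide gain on mock. Check every group before locking both. Then divide treated by mock intensity for each dye, after background subtraction.

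If the DHE ratio exceeds one, the altered texture could reflect less peroxide, more superoxide or both.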